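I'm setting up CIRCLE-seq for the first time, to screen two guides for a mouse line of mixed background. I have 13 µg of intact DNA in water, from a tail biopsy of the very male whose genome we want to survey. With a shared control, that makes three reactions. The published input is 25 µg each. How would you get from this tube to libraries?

Strain variation is the usual concern, but using that male's own DNA puts his variants into the assay.

I'd look harder at the apparent shortage. When a recipe demands a hundred times more material than its final step uses, the demand mostly reflects handling losses, and those can vary with technique. The published input assumes sonication, which possibly leaves many ends unfit for ligation. Copy that choice and you'd expect about 130 ng of circles, perhaps far less, having spent the whole sample when you need 750 ng.

Fragment enzymatically before considering another biopsy. Recovery can rise to around 7%, though this isn't well replicated. Keep EDTA out, establish the time needed for 300 bp on spare DNA extracted identically, and pilot 3.5–4 µg. End-repair, A-tail, ligate stem-loop adapters and treat with exonucleases. Follow with USER and kinase, circularize at 5 ng/µL, and remove linear DNA. If you recover about 6% or more, your tube should supply all three 250 ng reactions.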